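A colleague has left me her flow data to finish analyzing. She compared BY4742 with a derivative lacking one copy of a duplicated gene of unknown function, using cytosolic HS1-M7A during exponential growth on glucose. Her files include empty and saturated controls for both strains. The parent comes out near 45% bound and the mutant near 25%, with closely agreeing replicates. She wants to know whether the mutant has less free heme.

M7A's resting occupancy depends on Hap1. When Hap1 is functional, as in W303, the sensor usually starts almost empty, and I would need HS1 to see a loss. These cells are BY4742, however, an S288C derivative with defective Hap1, and the parent sits comfortably mid-range. M7A is the right sensor, so I can take the data at face value. I will report each strain's occupancy, (R − R_empty)/(R_full − R_empty) with R as eGFP/mKATE2, and tell her that the mutant has less cytosolic free heme.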